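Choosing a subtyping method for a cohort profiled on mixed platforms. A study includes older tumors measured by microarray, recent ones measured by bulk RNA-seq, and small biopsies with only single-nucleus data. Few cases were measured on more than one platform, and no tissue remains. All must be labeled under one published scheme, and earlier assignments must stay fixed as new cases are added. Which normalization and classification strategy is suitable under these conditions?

Use a frozen, single-sample classifier based on within-sample gene ranks or gene pairs. Asking whether one gene exceeds another in the same tumor transfers reasonably well across platforms, needs no paired samples for fitting, and gives a label that cannot change when new cases arrive. If the scheme has a validated classifier of this kind, use it. Otherwise, train one on the original labeled cohort, for example with multiclassPairs, and confirm that it reproduces the published labels in held-out cases.

Preprocess each sample independently. Use frozen RMA or SCAN for arrays where supported, and TPM with a fixed annotation for bulk RNA-seq. For nuclei, remove ambient RNA and doublets, identify malignant nuclei by markers and inferred copy number, then sum those to counts per million. Start from this profile even if the scheme came from whole tumors, because pooling all nuclei need not recreate bulk tissue and normal cells can pull a tumor away from its subtype. It may not work everywhere, especially for classes defined mainly by stromal or immune genes, so build an all-nuclei profile too and check both against subtype markers and any matched bulk. Restrict training to genes measured reliably on all three platforms.

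The nuclei are the weak point, because intronic reads favor long genes and cell recovery is uneven, and ranks fix neither. Drop genes with strong nuclear bias, ideally identified in public matched bulk and nucleus data. Save your few overlapping cases for validation, and compare confidence scores and subtype frequencies by platform, remembering that the biopsied patients may really differ.

If the scheme requires its published centroids, use Spearman correlation after centering each platform against a fixed reference set with a subtype mix like the training cohort's. This is a good alternative when such references exist. Avoid joint ComBat, pooled quantile normalization or recentering on the growing cohort, since these shift earlier results and can erase biology confounded with platform.

Before labeling, lock the gene list, nucleus selection rule, software, model and a minimum margin between the top two classes. Report anything below that margin as indeterminate, and resample nuclei to check each biopsy's stability. If the nucleus calls validate poorly, mark them provisional and check that the study's conclusions hold without them.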